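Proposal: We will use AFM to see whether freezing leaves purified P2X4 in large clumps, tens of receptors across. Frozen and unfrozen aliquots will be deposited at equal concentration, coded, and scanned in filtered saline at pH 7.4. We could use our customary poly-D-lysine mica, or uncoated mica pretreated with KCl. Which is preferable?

Review: Biased choice of fields is the obvious concern, but coding the aliquots takes care of it.

I paused over gluing down a protein that works by moving, because a firm hold can hinder that movement. Poly-D-lysine appears to do this to P2X4, whose shape change then takes 1 mM ATP and minutes, against seconds after uncaging on KCl-treated mica. A study of activation would therefore need weak adsorption, with wandering particles averaged at matched times.

For that to mislead you, however, your answer would have to depend on the response. A clump tens of receptors wide is a clump whether or not its subunits can spread apart. Your receptors may well be sluggish, and your count will be no worse for it. Use poly-D-lysine, rinse both samples alike, and count the clumps while they hold still.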